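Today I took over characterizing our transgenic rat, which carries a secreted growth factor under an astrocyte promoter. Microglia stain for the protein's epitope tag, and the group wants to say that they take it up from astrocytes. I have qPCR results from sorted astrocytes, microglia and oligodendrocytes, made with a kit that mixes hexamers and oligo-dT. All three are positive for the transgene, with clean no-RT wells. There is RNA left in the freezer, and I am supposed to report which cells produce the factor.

I must first remake the cDNA so that each strand is measured separately. Each population gets one reaction with only the reverse primer, which copies sense RNA, and another with only the forward primer, which copies antisense. Our kit copies both into templates for an identical amplicon, so microglia could look positive without containing any coding message. Clean no-RT wells say nothing about that.

Could I simply trust the promoter? The ovalbumin mice warn against it. RIP-OVAhi and RIP-mOVA share one, yet thymic qPCR signal is limited to mature medullary epithelium in the former and extends to dendritic cells and other subsets in the latter. Antisense is only a possible cause there, so I will have to find out what our rat does.

Alongside those two reactions, I will run enzyme with no primer to reveal self-priming. If that gives much signal, I will move to tagged primers. Matching cells from nontransgenic littermates will be my negatives, since I cannot assume that any transgenic fraction is blank.

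Next I will read copies from standard curves and subtract background to obtain sense (S) and antisense (A). My table will give S and S/(S+A) for every population. I need both because a small sense fraction can still represent plenty of message.

Astrocyte material could also have entered the other fractions. Using the ordinary cDNA, I will express the transgene and Aldh1l1 relative to astrocytes as 2^(−ΔΔCt). If the transgene greatly exceeds that marker, carryover is a poor explanation.

Finally, because the strand assay is unvalidated here, I will locate sense RNA in brain sections alongside cell markers.

If microglia contain the protein but lack sense transcript, I can argue for uptake. If they contain sense transcript, or the strand remains unresolved, I will report that they could be making it, acquiring it or both.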